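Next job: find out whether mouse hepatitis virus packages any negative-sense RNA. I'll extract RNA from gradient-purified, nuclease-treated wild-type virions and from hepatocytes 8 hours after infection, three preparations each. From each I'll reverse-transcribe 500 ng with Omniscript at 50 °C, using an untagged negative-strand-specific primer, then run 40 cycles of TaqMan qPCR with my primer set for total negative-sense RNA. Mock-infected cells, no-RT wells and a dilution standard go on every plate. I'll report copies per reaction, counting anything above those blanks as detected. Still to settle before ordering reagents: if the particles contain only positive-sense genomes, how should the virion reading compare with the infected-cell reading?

The obvious expectation is a strong signal from infected cells, which contain negative-strand replication intermediates, and a virion reading down with the blanks.

That requires cDNA to come only from my primer. However, RNA hairpins and small RNA fragments can prime reverse transcription too. Working at 50 °C reduces this without abolishing it, and once a positive strand has been copied, untagged qPCR cannot tell which strand the cDNA came from.

Is there enough to matter? For a 31 kb genome, 500 ng of fairly pure virion RNA is roughly 3 × 10¹⁰ copies. Even if only one in 100,000 were falsely copied across the amplicon, that would give about 300,000 cDNAs, far above detection. The cell sample is mostly host RNA, so the virion reaction probably contains more genomes to misprime. My blanks will miss this, since mock cells lack viral RNA and no-RT wells make no cDNA. Nuclease treatment leaves packaged genomes intact.

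I should order a tagged RT primer, remove the excess after RT, and amplify with a tag-specific primer plus a viral one. I also need RT reactions without primer, and a template-free preparation of synthetic positive strand at matching copy number to set the false-signal threshold.

With the current design, the obvious expectation fails. Virions should read clearly positive, possibly rivalling the infected cells, even if they package no negative-sense RNA.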